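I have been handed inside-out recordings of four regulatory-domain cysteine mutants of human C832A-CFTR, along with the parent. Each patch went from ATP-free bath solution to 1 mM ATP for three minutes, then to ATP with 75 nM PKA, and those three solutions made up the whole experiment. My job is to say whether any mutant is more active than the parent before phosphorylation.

I should simply divide leak-subtracted current before PKA by current afterwards and compare each mutant with the parent. C832A becomes troublesome when cytoplasmic thiol reagents are applied. MTSES at 50 µM can inhibit it severely and permanently, and MTSET can double or triple its current regardless of PKA, against roughly ten- to twentyfold at responsive sites before PKA. Labs disagree about those background effects, so anyone using the reagents should test the parent. These patches never met either reagent, so I will go ahead with the ordinary comparison.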